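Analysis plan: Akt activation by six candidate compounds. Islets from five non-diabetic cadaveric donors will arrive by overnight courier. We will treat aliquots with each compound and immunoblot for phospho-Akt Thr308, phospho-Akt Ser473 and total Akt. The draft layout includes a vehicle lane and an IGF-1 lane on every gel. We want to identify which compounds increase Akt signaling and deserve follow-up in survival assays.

The positive control will be IGF-1 plus MSDC-0160. Shipped human islets often resist ligand alone, even without diabetes, partly because chronic mTOR/S6K1 activity inhibits IRS proteins. MSDC-0160 damps this feedback.

After overnight recovery in CMRL-1066 with 10% serum and about 5 mM glucose, groups of 150 islets will receive vehicle, 100 ng/mL IGF-1, MSDC-0160, or both for 90 minutes at 37°C in that medium. We will pilot 10, 20 and 50 µM sensitizer and adopt the lowest dose that clearly raises both sites with IGF-1.

For each donor and site, fold change will equal treated phospho-Akt/total Akt divided by the vehicle ratio. In resistant preparations, the combination must exceed vehicle and IGF-1 alone. If phospho-S6/total S6 does not fall, we will revisit the dose. Candidates will be scored with and without IGF-1, since sensitizers may appear inactive alone.

Evidence for this rescue is limited and laboratories disagree, so the pilot will establish its size here and include a brief IGF-1 pulse after starvation. If ligand alone works reproducibly, we will omit the sensitizer.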